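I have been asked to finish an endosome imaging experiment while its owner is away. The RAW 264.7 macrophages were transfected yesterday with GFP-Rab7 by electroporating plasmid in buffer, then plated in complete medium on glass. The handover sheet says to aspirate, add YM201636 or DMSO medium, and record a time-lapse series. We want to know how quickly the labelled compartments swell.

Do I need anything beyond that one medium change? YM201636 can precipitate when it meets residual transfection reagent, so after a lipid transfection I would wash at least three times with complete medium. These cells took up their plasmid by electroporation, though, and no such reagent ever entered the dish. That leaves me no reason to add washes. I will follow the sheet, diluting the drug in warm medium, matching the DMSO in the control and exchanging the medium once. I will time the swelling from the moment of addition.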